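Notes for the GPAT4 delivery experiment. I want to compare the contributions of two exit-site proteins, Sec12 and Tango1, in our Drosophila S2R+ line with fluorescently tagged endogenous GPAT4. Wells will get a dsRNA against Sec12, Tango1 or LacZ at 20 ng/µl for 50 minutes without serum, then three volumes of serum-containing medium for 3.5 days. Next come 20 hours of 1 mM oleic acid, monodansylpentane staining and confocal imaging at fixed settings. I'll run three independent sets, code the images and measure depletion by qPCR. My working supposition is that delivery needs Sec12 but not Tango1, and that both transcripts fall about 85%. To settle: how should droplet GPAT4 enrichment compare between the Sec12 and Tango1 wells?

Let's follow GPAT4 from the ER membrane, where it is inserted. Oleate drives droplet formation, and GPAT4 later crosses membrane bridges onto a subset of those droplets. If delivery fails, it stays in the ER. Droplets still form through ER triglyceride synthesis, so monodansylpentane gives us objects to measure whether or not GPAT4 arrives.

First we should ask whether an 85% fall in transcript removes enough protein in time. We have 3.5 days of turnover and cell division before adding oleate, so most new droplets form after substantial depletion. Residual Sec12, or GPAT4 already on the few existing droplets, could soften the effect but is unlikely to erase it.

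Could a dsRNA silence something else and mislead us? Long dsRNAs yield many small RNAs, so it is possible. To change this comparison, though, one would have to strongly suppress another gene needed for delivery. With sequences chosen to avoid repeats and matches of about 19 nucleotides to other transcripts, that is unlikely, and a second, non-overlapping dsRNA would be ordinary confirmation.

Finally, we turn fluorescence into a ratio. Undelivered GPAT4 remains in ER that runs close to droplets, so some will fall inside our droplet masks, particularly if the droplets become smaller. That puts a floor under the measurement, but adjacent ER should be much dimmer than true GPAT4 rings. Dividing droplet signal by the signal in the rest of the same cell also largely removes differences in total GPAT4.

On our supposition, then, droplet enrichment should be clearly lower in the Sec12 wells than in the Tango1 wells. Sec12 cells should show mostly reticular GPAT4 with few or faint rings, while Tango1 cells should keep their rings and score close to LacZ. Equal transcript depletion gives us no reason to expect equal effects when delivery needs only one of the proteins.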